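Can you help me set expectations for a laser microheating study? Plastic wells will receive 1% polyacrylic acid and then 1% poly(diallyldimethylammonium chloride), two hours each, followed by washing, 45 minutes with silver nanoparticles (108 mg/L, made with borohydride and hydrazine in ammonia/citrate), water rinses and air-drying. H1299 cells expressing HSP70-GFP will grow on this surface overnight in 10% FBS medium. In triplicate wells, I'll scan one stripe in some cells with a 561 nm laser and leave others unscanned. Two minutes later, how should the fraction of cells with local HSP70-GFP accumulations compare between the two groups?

The fraction should be much higher among scanned cells. Provided the laser power is sufficient to heat the stripe to protein-unfolding temperatures, I would expect most of them to show HSP70-GFP accumulating along the scanned line at two minutes. Unscanned cells should retain largely diffuse fluorescence, with few or no comparable accumulations.

The deposited silver particles absorb the light and convert it to heat. Isolated small particles absorb mainly in the blue, but closely packed particles couple and extend their absorption to wavelengths such as 561 nm. Proteins just above the illuminated surface unfold, and HSP70 binds their exposed hydrophobic regions. This uses chaperone already in the cell, which diffuses over micrometres in seconds, so two minutes is enough. Heat dissipates steeply with distance, leaving unscanned neighbours essentially unaffected.

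You might wonder whether the coating will make the cells sick beforehand, since silver ions, free polycation and hydrazine can all be toxic. To erase the difference, it would have to strip the wells of healthy cells or fill unscanned cells with HSP70 foci. Neither is likely here. The rinses remove soluble reagents and loose polymer, and the remaining polycation is held in a thin layer on the polyacrylic acid. The particles are immobilised, so the 108 mg/L in the coating suspension is not the dose the cells receive. Serum proteins coat the surface and support attachment, while chloride and protein thiols bind much of the silver that dissolves overnight. Both groups also share the surface, and any mild background stress could not draw a stripe where you aimed the laser.

Score accumulations by the same criterion in both groups, calculate the fraction in each well, and compare across the three wells. The exact percentage will depend on power and dwell time, but the scanned group should be clearly higher.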